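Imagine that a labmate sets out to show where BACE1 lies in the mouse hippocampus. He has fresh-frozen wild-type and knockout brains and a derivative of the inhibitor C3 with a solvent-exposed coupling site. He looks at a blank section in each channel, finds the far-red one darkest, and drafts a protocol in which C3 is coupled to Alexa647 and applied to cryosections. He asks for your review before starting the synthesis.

Picking the dye for the darkest channel is what nearly everyone would do first, but a blank section says nothing about how well the finished probe binds. Even at an exposed site, Alexa647 weakens C3 about tenfold, whereas Alexa488 and Alexa568 each strengthen it about tenfold. His design gives up more than 100-fold in potency for a quieter background.

He should make Alexa488-C3, which stains endogenous BACE1 in unfixed mouse brain. Practical experience is the basis for ranking the other two in this tissue, and it points to poorer contrast with Alexa568-C3 and nothing usable with Alexa647-C3. A quick trial on live overexpressing cells would not warn him, as all three stain those.

The revised protocol should run as follows.

1. Couple Alexa488 to C3 and purify the product. To judge its potency, run it beside unconjugated C3 in the same recombinant enzyme assay, since values from different methods vary widely.
2. Prepare HBS from 150 mM NaCl, 3 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4.
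3. Cut 14 µm cryosections from both genotypes and leave them unfixed.
4. Block for 45 minutes at room temperature with 5% BSA in PBS.
5. Preincubate some wild-type sections with 2 µM unlabeled C3, and reserve others to receive no probe.
6. Apply 250 nM Alexa488-C3 in HBS for one hour at 4 °C.
7. Wash overnight at 4 °C in HBS containing 5% BSA.
8. Image matching hippocampal regions with the same settings throughout.

The sections without probe will show him how much of the green signal comes from the tissue itself. He should change the dye order to Alexa488 and map as BACE1 the staining that is present in wild type, blocked by unlabeled C3 and missing from the knockout.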